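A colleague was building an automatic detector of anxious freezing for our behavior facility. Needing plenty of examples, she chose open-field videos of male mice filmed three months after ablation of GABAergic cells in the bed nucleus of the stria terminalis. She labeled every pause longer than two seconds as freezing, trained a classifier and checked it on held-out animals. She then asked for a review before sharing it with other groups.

The labels need validating before release. By three months, mice with this lesion may well have epilepsy, and placement in a strange arena seems able to precipitate a seizure. Some training examples could therefore show ictal arrest or postictal inactivity. Holding out animals cannot expose the mistake, because their pauses were labeled by the same rule.

She should screen the original clips, blind to group, for nodding, clonus and falling. However, the essential repair is new footage with simultaneous EEG, as subtle seizures escape the eye. Recordings should follow ablated mice and controls over several days at home, through handling and to the end of the arena session.

With thresholds drawn from baseline and control EEG, she should mark spiking and high-amplitude discharges followed by flattening. Each seizure and the interval until EEG recovery should get their own labels. She can then report incidence and compare detectors trained with and without those segments.

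How many pauses are affected is unknown, and behavior between seizures may also be abnormal. The old clips should be labeled "immobility after ablation, seizures not excluded."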